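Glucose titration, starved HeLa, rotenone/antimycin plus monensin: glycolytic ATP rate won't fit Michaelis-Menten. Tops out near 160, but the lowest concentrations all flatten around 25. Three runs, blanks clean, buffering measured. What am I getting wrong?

Your curve probably has a glucose-independent floor, whereas Michaelis-Menten forces it through zero. After respiratory inhibitors and monensin, even sugar-free cells can show acidification that gets counted as glycolysis. Refit as rate = baseline + Vmax × [glucose]/(Km + [glucose]). Expect a baseline near 25 and a glucose-dependent Vmax near 135. Report both alongside the uncorrected 160, since the fit assumes the floor stays constant as glucose rises.

The source is uncertain, and cell-free blanks would miss all three candidates:

- Non-glycolytic acid may come from monensin-driven ion exchange or net ATP breakdown. Use later readings if it fades.
- Glycogen can survive a short starvation and feed glycolysis once respiration stops. Try starving an hour longer or adding a phosphorylase inhibitor such as CP-91149.
- Glucose carryover can swamp your lowest doses. Add two washes and omit serum or use dialysed serum.

Next run, include zero-glucose wells with and without 50 mM 2-deoxyglucose, matching starvation, injections and timing, and measure lactate. If the floor makes lactate and falls with 2-deoxyglucose, it is real glycolysis, and extra washing will separate carryover from glycogen. If it persists without lactate, check your high-glucose wells too. Acid exceeding lactate there by about the floor supports subtracting it, whereas agreement argues against it.

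If the fit is still poor, try twofold dilutions from 25 mM to about 0.05 mM, adding glucose before the drugs, because ATP-depleted cells can struggle to restart glycolysis. Report Km as apparent, since it reflects transport, phosphorylation and ATP demand together.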